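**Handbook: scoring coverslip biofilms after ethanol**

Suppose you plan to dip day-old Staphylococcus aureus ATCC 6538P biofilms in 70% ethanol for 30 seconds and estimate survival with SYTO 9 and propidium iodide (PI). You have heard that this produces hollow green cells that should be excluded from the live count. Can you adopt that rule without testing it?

Test it alongside your first experiment before relying on it. Rings do occur under these conditions and are probably damaged, but some could be alive, and results are not uniform across labs.

1. Prepare untreated, dipped and ethanol-killed coverslips in matched sets, so that each condition can be both imaged and plated.
2. Stain the imaging set with about 5 µM SYTO 9 and 30 µM PI. View the channels separately, preferably by structured illumination, because widefield blur can hide an empty centre.
3. Record green interiors without PI (I), red interiors regardless of rim (R), and hollow rings (H), so that doubtful cells stay separate.
4. Compare with the plates, since more rings alongside fewer colonies points to damage. Frequent rings in healthy controls call for titrating SYTO 9 first.
5. Where rings follow killing, try I/(I+R+H) as the intact fraction. Calling damaged rings live would multiply it by 1+H/I.

Adopt the rule once this comparison supports it, and continue to rest survival claims on colony counts.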